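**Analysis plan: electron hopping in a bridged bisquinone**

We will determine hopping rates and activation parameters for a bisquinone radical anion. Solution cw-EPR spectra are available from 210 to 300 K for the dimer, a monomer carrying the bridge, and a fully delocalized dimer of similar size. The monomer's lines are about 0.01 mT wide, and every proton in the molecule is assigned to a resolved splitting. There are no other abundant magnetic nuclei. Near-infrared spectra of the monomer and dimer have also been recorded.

Borrowing a monomer's line width causes trouble when that width contains unresolved hyperfine couplings. Hopping averages those couplings, whereas the simulation holds their broadening fixed. Such cases call for ENDOR and a refitted residual width. Here every proton splitting is resolved and assigned, so the measured width hides no significant coupling. We will use the standard two-site analysis, and ENDOR is unnecessary.

1. We will compare the near-infrared bands of the monomer and dimer to check that the charge is localized. EPR narrowing alone cannot separate hopping from coherent delocalization, for which a hopping rate would be inappropriate.
2. We will fit the monomer spectrum at each temperature to obtain its isotropic couplings and line width, and inspect the residuals to confirm that all lines are reproduced.
3. We will build an exchange model with two equally populated sites, each carrying the monomer's couplings. A nucleus will couple only while the electron occupies its site, and k will denote the rate of hopping in one direction.
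4. We will fix the couplings and width at the monomer values for the same temperature. After aligning and normalizing the spectra, we will vary only k to minimize the root-mean-square deviation from the dimer spectrum.
5. We will scan k on either side of the optimum and report the rates that raise the deviation by 5% as the uncertainty range. Where faster rates no longer change the fit, we will report only a lower bound.
6. We will examine the delocalized dimer for broadening on cooling. Temperatures at which it broadens will be excluded from the kinetic analysis, since slow tumbling could be mistaken for slow hopping.
7. We will plot ln(k/T) against 1/T for the remaining rates. The slope gives −ΔH‡/R, and the intercept gives ln(k_B/h) + ΔS‡/R, assuming a transmission coefficient of one.

The report will show measured and simulated spectra together at every temperature.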